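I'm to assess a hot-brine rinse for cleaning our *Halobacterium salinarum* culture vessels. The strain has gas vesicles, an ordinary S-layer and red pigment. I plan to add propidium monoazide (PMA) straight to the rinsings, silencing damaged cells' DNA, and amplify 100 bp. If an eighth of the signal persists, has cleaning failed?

I'm assuming that something added outside gets inside. Wherever an obstacle intervenes, a weak response may just mean poor arrival. Porous inserts between cultured cells can hide lipid transfer, possibly by holding back its carriers.

My obstacle is probably the protein S-layer. Add PMA's weakness in salt and on short targets, and dead cells alone could give that much signal. I might reject a perfectly good rinse.

So I'll move the cells into 2 M NaCl, 25 mM KCl and 15% sucrose, which live ones tolerate, and loosen the layer with 5 mM EDTA for ten minutes before PMA. I also need a 580 bp amplicon, or suppression will stall near three cycles. I'll judge the rinse once killed controls shift ten cycles or more and live controls barely move.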